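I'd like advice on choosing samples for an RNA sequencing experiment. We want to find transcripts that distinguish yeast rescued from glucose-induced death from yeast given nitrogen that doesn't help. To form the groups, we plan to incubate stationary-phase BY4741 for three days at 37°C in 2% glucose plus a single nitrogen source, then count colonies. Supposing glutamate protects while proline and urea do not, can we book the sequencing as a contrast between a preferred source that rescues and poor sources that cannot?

Hold the booking, because your comparison group would contain two strong rescuers. At 110 mM, proline and urea each give this strain roughly three to four logs of protection in 10 mM glucose, although both score negative in 2%. The extra glucose may simply inflict more of the same damage. Your sequencing would be built around an inability to rescue that disappears when the sugar is lowered.

The unsupplemented counts won't reveal this, as 10 mM kills about as completely as 2% (110 mM). Assign the groups as follows.

1. Grow independent cultures in YPD for 48 hours at 30°C. Wash twice and resuspend at OD600 1.3 in unbuffered 2% sorbitol.

2. Split each culture among 10 mM glucose, 110 mM glucose and no glucose. The 10 mM arm is the addition that matters most.

3. In every arm, supply each nitrogen source at 1, 10 and 110 mM, alongside a tube with none. Keep urea in the experiment even though it is toxic without glucose, since it protects nonetheless.

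4. Plate immediately and after 72 hours of shaking at 37°C. Calculate S = final CFU / initial CFU, and then P = log10(S with nitrogen / S without), staying within one glucose arm.

5. Estimate P at 10 mM minus P at 110 mM, with its confidence interval. Look at the interval for each P too, because a wide one that includes zero leaves room for partial rescue.

6. Assay glucose in the 10 mM supernatants to establish that the survivors had not just used it up.

7. Sort the treatments into those that protect at both doses, at low glucose only, or at neither.

For your "nitrogen that doesn't help" group, add ammonium sulfate or glycine to the panel, as these fail at both doses. Then sequence rescuers against non-rescuers in 10 mM glucose, with 110 mM proline and urea among the rescuers once your counts confirm them.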